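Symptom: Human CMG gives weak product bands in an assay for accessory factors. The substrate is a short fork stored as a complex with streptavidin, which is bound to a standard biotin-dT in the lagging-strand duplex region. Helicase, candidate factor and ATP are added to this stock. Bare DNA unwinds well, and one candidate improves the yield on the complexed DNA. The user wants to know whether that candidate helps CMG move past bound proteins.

Likely cause: The stored complex may load CMG poorly. Losses of around half are possible when protein occupies a short fork first, so a factor that merely improves loading can look like a bypass factor. The effect depends on geometry and should be verified for the human enzyme.

Remedy: Store the DNA bare. Assemble CMG on it with ATPγS, saturate the biotin sites with traptavidin, and initiate with ATP and excess free biotin. Compare this with attaching traptavidin first and with omitting it, each with and without the candidate. If reordering alone removes the deficit and the candidate's advantage, the original rescue probably reflected loading. Look for any remaining effect on pausing with a time course, adding single-stranded competitor together with ATP.

Also check: Streptavidin can detach spontaneously from this linkage in double-stranded DNA, leaving unobstructed forks. A single-stranded control will miss the loss. Whichever binding protein you use, expose the bound duplex to free biotin without helicase for the full reaction time at assay temperature. Lengthen the linker to PEG4 if retention is poor.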